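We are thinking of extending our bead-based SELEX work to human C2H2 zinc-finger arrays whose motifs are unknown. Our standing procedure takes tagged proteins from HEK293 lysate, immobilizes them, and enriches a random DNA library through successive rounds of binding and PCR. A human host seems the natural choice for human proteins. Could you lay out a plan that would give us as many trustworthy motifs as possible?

Settle the protein source first. In this assay, human C2H2 arrays yield motifs roughly half the time from wheat germ extract, compared with under a fifth from HEK293 lysate or E. coli-based translation. The native host can make real binders look inactive, often despite normal blots.

Without a pipeline, I'd simply start in wheat germ. Since you have one, compare before converting it.

1. Make about twelve C2H2 proteins with known motifs as N-terminal eGFP fusions in both lysate and TNT SP6 high-yield wheat germ extract. Allow 5 µL of extract per selection per cycle.
2. Put duplicates and an eGFP-only control on one plate, with identical beads and washes.
3. Coat Protein G Mag Sepharose Xtra, at 1 µL of slurry per selection, with anti-GFP ab290. Block beads and plate with bovine serum albumin for 15 minutes, wash, capture protein for one hour at room temperature, and rewash.
4. Incubate with library for one hour at room temperature in 20 mM HEPES (pH 7), 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20.
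5. Wash thoroughly, elute by heating and amplify, adding one last cycle with double primers and nucleotides.
6. Between rounds, reduce single-stranded DNA by adding 1:10 volume of 100 mM acetic acid followed by 0.75 U of mung bean nuclease. Incubate for one hour at 30 °C.

Switch if wheat germ reproducibly finds clearly more expected motifs, and otherwise keep lysate. If both fail, examine capture, washes and library.

*"Why would a plant extract do better, and does your plan hinge on the reason?"*

The expression system is the likely cause, but the mechanism is unknown, and differences in constructs, beads or washes could explain part or all of the gap. Your plate holds those constant, so the plan works either way. Let it choose your source, try failures in the other, and log anything that fails twice as unresolved.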